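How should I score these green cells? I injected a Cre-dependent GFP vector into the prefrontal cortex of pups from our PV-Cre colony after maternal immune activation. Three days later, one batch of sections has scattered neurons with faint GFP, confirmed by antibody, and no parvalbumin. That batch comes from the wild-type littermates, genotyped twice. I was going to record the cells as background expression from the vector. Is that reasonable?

Yes, record them as leak. Marker-negative labeling needs more thought when a treatment has recently silenced the gene driving Cre, because those neurons may still hold enough Cre protein to activate the vector. In that situation, you would stain for Cre at the injection age before excluding anything. Your sections, however, come from wild-type pups, which never had any Cre to retain. Their GFP reflects Cre-independent expression, whatever the treatment did to parvalbumin. Count the cells and report them as the background for that vector lot and dose.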